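How does an instrument know where your object ends? Often it doesn't.

Measure the stiffness of an oil-water boundary with dense nanoparticles in the oil above, and the reading can climb for days even when the boundary repels them. They sink onto it, probably because dissolved water makes them clump, and the probe reports the sediment as an attached film.

Or time the electrical wave in a mouse heart with a fluorescent dye. The right ventricle's wall is so thin that light from deeper muscle probably joins its own, adding a slow second rise that makes the wave look delayed.

The physics differs, but each time something nearby is entered under the object's name. Now try a chemical problem.

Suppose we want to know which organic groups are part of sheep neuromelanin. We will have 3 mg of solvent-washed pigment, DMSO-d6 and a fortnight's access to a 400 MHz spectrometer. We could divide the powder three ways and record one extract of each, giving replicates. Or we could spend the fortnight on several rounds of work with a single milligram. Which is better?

Replicates are tempting, but each defines the object as whatever comes out with it, and fellow travellers come out reproducibly. Compounds resting on the granules would be our sediment, our deeper muscle. We would credit the pigment with too much aromatic or protein material, three times over. Unlike the sediment, they would be there from the start, so measuring early won't help.

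Take the second route. With human neuromelanin, an aromatic peak at 7.2 ppm looks convincing in the first extract and then washes away, and sheep may be similar. Stir your milligram very slowly in 0.7 mL for 48 hours, without sonication. Only about 5% may dissolve, so suppress water and collect around 8,000 scans. Repeat on that pellet two or three times, run a diffusion spectrum, and withhold assignment from peaks that vanish or diffuse faster than the persistent ones.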